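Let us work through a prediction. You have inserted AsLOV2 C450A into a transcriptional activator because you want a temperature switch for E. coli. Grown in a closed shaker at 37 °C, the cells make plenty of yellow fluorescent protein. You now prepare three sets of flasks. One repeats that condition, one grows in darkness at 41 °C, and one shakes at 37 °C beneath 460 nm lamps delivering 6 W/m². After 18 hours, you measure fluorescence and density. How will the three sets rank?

Expect the dark 37 °C flasks to be bright and both other sets to be dim. Many of you will have ranked the illuminated flasks high, because C450A removes the cysteine that bonds to the flavin. That protects against a few minutes of room light. Over many hours, however, the domain can still reach a lit-like state, even in aerated cultures. Flavin photoreduction is the likely route, although that is unconfirmed in these hybrids.

So begin with the clock. Dose is irradiance multiplied by time, and 6 W/m² for 64,800 seconds comes to about 390 kJ/m². Around 350 is sufficient, and we do not know the minimum. At your dose, predict the lit phenotype, which for this activator means off.

How far off? Warming to 41 °C typically costs such hybrids about an order of magnitude or more. Since light also produces an off state, borrow tenfold or greater as a starting estimate.

Now test it. In all three conditions, add the activator without its insert to reveal nonspecific effects, and a strain without the activator to define background. Measure the temperature of the liquid, because a few degrees of lamp heating can imitate photoswitching. Keep the temperature comparison strictly dark, or light may suppress your active condition and conceal the thermal switch.

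Next, divide each fluorescence reading by culture density. Fold repression is the dark 37 °C value divided by the treated value. You want to see the hybrid approach background while the insert-free activator stays high.

Finally, if you ever need this construct to ignore light, vary the exposure duration up to your full schedule. Adding G528A/N538E can preferentially weaken the light response, whereas T406A/T407A tends to weaken the thermal one, and either needs validation. The evidence here is narrow, so check again for short pulses, other hosts or other architectures.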